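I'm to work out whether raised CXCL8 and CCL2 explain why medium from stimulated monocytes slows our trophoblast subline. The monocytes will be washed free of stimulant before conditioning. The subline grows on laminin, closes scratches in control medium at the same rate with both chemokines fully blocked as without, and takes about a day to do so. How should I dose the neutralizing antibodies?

Leftover stimulant could act directly on trophoblasts, but the wash addresses that. I do recognise the sort of design in which blocking an elevated signal also removes a useful baseline, so that shortage replaces excess. Other trophoblasts appear to need some CXCL8 and CCL2, and saturation can keep them slow and conceal a rescue. With them I'd titrate, singly and together, in both media.

That trap requires normal migration to depend on the baseline. This subline runs at full speed in control medium under complete blockade, so there is no support to lose and no narrow window to find.

I'll use one saturating dose, sufficient for the stimulated medium's chemokine load, of each antibody and of both together, with the usual IgG-matched isotypes. Then I'll read recovery toward control closure as evidence that the chemokines contribute.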